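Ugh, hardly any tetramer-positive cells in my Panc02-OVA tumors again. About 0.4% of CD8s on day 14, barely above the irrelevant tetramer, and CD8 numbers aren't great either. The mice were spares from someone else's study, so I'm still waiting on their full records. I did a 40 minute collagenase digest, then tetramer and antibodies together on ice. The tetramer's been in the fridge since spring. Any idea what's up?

I'd suspect the mice first, since spares could be tolerant, immunodeficient, pretreated or not H-2b. Chase their strain, genotype and history before repeating. Ask about depleting anti-CD8 too, since one dose, sometimes given to help tumors take, can keep CD8s low for about three weeks.

1. Mouse background could explain both low readouts. Meanwhile, check blood for CD8s and H-2Kb, and use naive C57BL/6 next time.
2. Staining may be failing. Test the tetramer on OT-I splenocytes, with and without your digest. Replace it if both fail, or shorten digestion if only digested cells do. Spin it, stain before antibodies for 30 minutes at room temperature with 50 nM dasatinib, and use CD8 clone KT15.
3. The line may have lost OVA. Check with 25-D1.16 after overnight interferon gamma, and thaw an early vial if negative.

If everything passes, Panc02 is often poorly infiltrated, so try OVA vaccination or OT-I transfer.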